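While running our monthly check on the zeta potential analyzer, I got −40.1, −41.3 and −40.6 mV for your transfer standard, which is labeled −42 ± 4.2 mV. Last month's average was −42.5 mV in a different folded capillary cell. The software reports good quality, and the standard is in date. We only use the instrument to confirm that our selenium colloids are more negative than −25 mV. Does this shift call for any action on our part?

No action is needed. Your readings average −40.7 mV, comfortably within the allowed range of −37.8 to −46.2 mV, and they agree to within 1.2 mV. A shift of 1.8 mV from last month is ordinary variation, especially with a different cell.

Record the check as a pass, along with the cell identity, standard lot and temperature, and carry on. Plotting the monthly averages will make any real drift easy to spot. The shift would only matter for a colloid within a few millivolts of your −25 mV cutoff, which would deserve a repeat on a fresh aliquot anyway.

If a future check fails, or the average keeps moving the same way for several months, run fresh standard in a new cell, free of bubbles and equilibrated for two minutes at 25 °C. Request service only if that also fails.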